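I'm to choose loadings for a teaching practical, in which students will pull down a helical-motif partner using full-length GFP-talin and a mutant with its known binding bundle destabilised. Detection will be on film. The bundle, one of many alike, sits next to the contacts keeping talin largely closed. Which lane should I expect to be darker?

I'm damaging a piece that may also hold the rest down. Wherever that happens, the intact molecule understates what its other parts can do. Yeast display of a receptor can improve when a hydrophobic end is trimmed, probably because that end makes it clump. Here the bundle may be hiding its siblings, so an answer sheet promising a faint mutant band could mark good work wrong.

I'll bet on the mutant being darker. Destabilising a real talin site can push recovery above wild-type, probably by uncovering more than it destroys. I can't say how much, so I'll pilot three pulldowns with several exposures, normalised to bait. Wild-type may barely clear GFP alone. For a negative lane, I'll use partner lacking its motif.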